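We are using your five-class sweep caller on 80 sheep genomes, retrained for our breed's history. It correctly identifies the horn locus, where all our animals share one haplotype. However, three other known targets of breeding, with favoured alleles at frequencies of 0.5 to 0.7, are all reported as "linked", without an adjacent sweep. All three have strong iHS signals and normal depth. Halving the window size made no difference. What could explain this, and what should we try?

The likeliest explanation is that these are incomplete sweeps and the classifier was trained on completed ones. At a frequency of 0.5 to 0.7, the unselected haplotypes retain plenty of diversity, so even a perfectly centred target can resemble the shoulder of a fixed sweep and be called linked rather than soft. That fits the correct horn call, the strong iHS and the lack of improvement with smaller windows.

This may not hold for every model or population, so test yours. Check whether your training simulations condition on fixation. Then simulate a few hundred central sweeps under your breed's demography, stopping at frequencies of 0.5 to 0.7, and run them through the existing model. Mostly linked calls would confirm the blind spot.

To fix it, retrain with nine classes, as partialS/HIC does, adding partial hard, partial soft and a linked class for each. Draw their final frequencies from roughly 0.2 to 0.99, using a few thousand examples per class. Include haplotype features such as iHS, nSL and H12 if your phasing is reasonable. This should recover most partial hard sweeps, though partial soft ones remain difficult. Evaluate recall by final frequency, check that neutral false positives and accuracy on completed sweeps remain acceptable, and keep your four known loci out of any tuning.

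If the existing model already handles simulated partial sweeps, consider selection on old standing variants, which is common in livestock and can leave a weaker footprint than your soft sweep simulations allow. Plot haplotypes sorted by the favoured allele, and if carriers fall into several distinct groups, widen the starting frequency range. Also compare local recombination rates with your training range, since a mismatch can distort or displace the footprint. Recentring the window on each known variant is a quick check for a boundary effect.

If retraining is impractical, use the classifier for completed sweeps and iHS or nSL for ongoing ones, standardising within allele frequency bins and ranking windows by the fraction of absolute scores above 2. XP-EHH against a related breed lacking the trait would add support. Meanwhile, revisit other linked calls with no neighbouring sweep, as some may be further partial sweeps.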